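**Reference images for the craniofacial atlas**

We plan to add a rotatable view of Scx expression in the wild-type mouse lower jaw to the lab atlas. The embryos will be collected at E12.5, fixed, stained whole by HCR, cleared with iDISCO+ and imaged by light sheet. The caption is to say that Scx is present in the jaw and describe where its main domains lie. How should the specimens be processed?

Use the standard whole-mount protocol. Its known blind spot is a day earlier, at E11.5, when the jaw looks negative for Scx although fresh-frozen sections show low facial expression. That matters for dating onset or ordering genes. This entry documents presence at E12.5, when whole mounts readily detect jaw Scx.

1. Confirm the stage at dissection, because embryos within a litter vary and the caption specifies E12.5.
2. Fix the embryos and keep the heads intact, since the atlas needs the domains in their three-dimensional context.
3. Run HCR with the usual amount of Scx probe, which is sufficient at this age. Carry a no-probe embryo alongside so that autofluorescence can be recognized.
4. Clear with iDISCO+ and image the entire jaw by light sheet, so that each domain can be followed through its depth.
5. Record the stage and preparation in the caption, so that readers know what the image represents.

Deposit the whole-mount volume as the atlas reference, with no additional sectioning.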